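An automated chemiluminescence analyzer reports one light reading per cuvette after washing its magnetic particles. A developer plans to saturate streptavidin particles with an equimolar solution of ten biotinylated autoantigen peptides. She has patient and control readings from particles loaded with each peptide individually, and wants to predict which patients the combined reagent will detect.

Light comes from antibody that survives washing, and IgG survives best when both arms hold. On a single-peptide particle, every neighboring peptide is identical. With N peptides, a given neighbor matches with probability about 1/N, here one tenth. Adding particles supplies excess antigen without changing that probability. This mechanism is unproven, but would explain why mixed signals typically fall below the best individual signal instead of summing.

Let B be a serum's best individual signal and M its mixed signal, each minus its peptide-free background. Define retention as R = M/B. Detection requires M to exceed C, the mixture's own cutoff from negative sera. It follows that patients are at risk when

B < C / typical R.

Strong responses usually clear this threshold, while moderate ones may not, so individual readings overpromise coverage.

R cannot be assumed to equal 1/N, and even small mixtures behave differently between laboratories. Measure it with identical sera and detection reagents, separately for weak reactors. Load strong peptides first, admit others only for a net gain in positives at matched specificity, and confirm against individual particles on independent sera.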